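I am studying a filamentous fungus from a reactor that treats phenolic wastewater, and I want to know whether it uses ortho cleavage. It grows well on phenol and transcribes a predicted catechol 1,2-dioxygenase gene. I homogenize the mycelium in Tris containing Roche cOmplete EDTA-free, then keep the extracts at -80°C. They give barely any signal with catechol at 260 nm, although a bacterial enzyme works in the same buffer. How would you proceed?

Most people would add iron first, or start looking for another pathway. Neither step tests whether extraction disabled the enzyme, and 1 mM ferrous sulfate can itself be inhibitory. Your protease cocktail can nearly wipe out yeast catechol dioxygenase activity, as can freezing. That knowledge rests on a single enzyme, so check it in your fungus. The bacterial control cannot settle the matter, because its tolerance may differ.

Harvest new mycelium and homogenize two equal portions on ice at pH 7.5, giving only one the cocktail and neither any EDTA. Do not substitute desalted old extract, since the inhibition may not be reversible. Read both promptly at 260 nm with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C, including blanks without substrate and without extract.

Then treat part of the cocktail-free extract with the concentration you used before, for the same duration. If activity emerges without cocktail and drops after treatment, your earlier negatives were unreliable. If the fresh, untreated extract is also inactive, turn to iron loading and alternative substrates.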